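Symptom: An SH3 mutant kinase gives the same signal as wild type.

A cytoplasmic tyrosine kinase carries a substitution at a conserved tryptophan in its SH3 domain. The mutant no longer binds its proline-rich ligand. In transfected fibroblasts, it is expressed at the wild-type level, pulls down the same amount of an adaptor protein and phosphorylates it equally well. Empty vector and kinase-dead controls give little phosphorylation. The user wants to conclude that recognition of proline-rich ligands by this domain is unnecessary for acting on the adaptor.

Assessment: The conclusion is sound under the conditions tested.

Substitutions at conserved residues can mislead when they abolish the enzyme's function. A damaged domain may misfold or get in the way of a protein that would work without it. In that event, the next construct should lack only the domain and retain the neighbouring linkers.

Here the mutant binds and phosphorylates the adaptor normally, so there is no loss for such interference to explain. The failed ligand binding also confirms that the substitution did its job. No deletion is needed to support this claim.

Action:

1. Confirm that the blot exposures are within the linear range.
2. Normalize phosphorylated adaptor to total adaptor, and co-precipitated adaptor to recovered kinase.
3. Repeat in independent transfections with the same controls.
4. Report that ligand binding at the SH3 groove is dispensable for binding and phosphorylating this adaptor in transfected cells.

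Keep the statement to that groove and that substrate. Other surfaces of the domain, and behaviour at endogenous expression, have not been tested.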